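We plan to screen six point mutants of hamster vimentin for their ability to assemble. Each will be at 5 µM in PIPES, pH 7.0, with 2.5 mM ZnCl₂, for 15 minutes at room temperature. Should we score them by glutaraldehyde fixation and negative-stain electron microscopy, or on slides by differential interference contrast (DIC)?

Consider how much handling comes before each image. A grid shows only what sticks to it and survives blotting and washing. Whenever retention depends on the property being studied, the remainder misrepresents the sample. Brain imagers meet this when they delete frames spoiled by head movement: motion averaged over the remaining frames omits the worst jolts.

Your property is assembly. Zinc turns vimentin into long, thick bundles, yet even fixed grids show only scarce, irregular material, probably because bundles attach poorly or wash away. You could score a mutant that bundles well as defective.

Use DIC, and assemble on the slide itself. Mix 5 µL of 10 µM protein with 5 µL of 5 mM ZnCl₂, add a coverslip, and wait 15 minutes without letting it dry. Survey wide fields unwashed, alongside wild-type and protein-free slides. Confirm that the fibres contain protein by fluorescence, using one part FITC-labelled vimentin to four unlabelled. Keep electron microscopy for testing the mutants in 150 mM NaCl, where single filaments are too thin to resolve optically.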